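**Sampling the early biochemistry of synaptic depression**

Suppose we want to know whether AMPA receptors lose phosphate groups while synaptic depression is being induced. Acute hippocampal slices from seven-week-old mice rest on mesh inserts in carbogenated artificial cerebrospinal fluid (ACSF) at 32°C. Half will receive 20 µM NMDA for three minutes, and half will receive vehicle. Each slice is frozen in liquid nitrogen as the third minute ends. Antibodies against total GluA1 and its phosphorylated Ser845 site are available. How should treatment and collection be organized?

Use an ordinary timed exposure followed by immediate collection.

Ending an NMDA treatment takes more care when neurons must go on living. In slices from young adult mice, even this dose can leave some cells irreversibly depolarized after plain washout, probably because residual NMDA keeps driving receptors whose magnesium block has been relieved. For an hour of recording, one would therefore follow it immediately with five minutes of the antagonist APV at 100 µM, in ACSF containing 1.3 mM Mg²⁺ and 1 mM ascorbate. Long-term depression still develops with that chase.

These slices, however, are frozen at three minutes. There is no recovery period during which leftover agonist could act. A chase would only delay collection and change the time point under study. Proceed as usual:

1. Distribute slices from each mouse between both treatments, so that differences between animals affect the groups equally.
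2. Warm and carbogenate both solutions, and chill labeled collection tubes.
3. Move each insert into NMDA or vehicle. Stagger the starts so that every slice can be collected on time.
4. At three minutes, drain and freeze the slice. Keep handling brief and uniform, because phosphorylation changes quickly.
5. Homogenize the frozen tissue in denaturing buffer containing phosphatase and protease inhibitors, without letting it thaw beforehand.
6. Blot equal amounts of protein for phosphorylated and total GluA1, keeping both signals within their linear ranges.
7. Divide the phosphorylated signal by the total signal and compare treatments within each mouse, treating the animal as the biological replicate.

The result describes phosphorylation at the end of the stimulus. Whether transmission stays depressed is a separate question that requires living slices.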